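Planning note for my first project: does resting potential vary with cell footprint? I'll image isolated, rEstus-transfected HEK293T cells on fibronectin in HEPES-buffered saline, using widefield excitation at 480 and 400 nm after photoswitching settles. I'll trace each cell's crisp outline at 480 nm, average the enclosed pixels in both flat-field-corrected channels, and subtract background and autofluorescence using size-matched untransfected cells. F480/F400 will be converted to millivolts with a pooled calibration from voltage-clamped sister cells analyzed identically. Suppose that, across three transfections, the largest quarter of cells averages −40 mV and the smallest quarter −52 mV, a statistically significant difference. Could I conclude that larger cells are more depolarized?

I have a 12 mV difference inferred from a fluorescence ratio, so I need to know whether large and small cells would give the same ratio at the same voltage. Expression level cancels in the ratio, flat-fielding handles uneven illumination, and photoswitching has settled. Autofluorescence could matter at 400 nm, but I subtract it using size-matched cells.

That subtraction doesn't remove fluorescence from sensor inside the cell. By averaging everything within the outline, I combine plasma membrane rEstus with any in the ER, Golgi and endosomes, which doesn't follow the plasma membrane potential. A crisp outline shows that some sensor reaches the surface, but doesn't tell me what fraction. That fraction could easily vary with footprint: a bigger cell may hold more internal membrane, while a flatter one has more surface per volume and more of it in focus. The bias could run either way.

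Could it be big enough? If I assume, roughly, a linear response and an internal pool that reads like membrane near 0 mV, then −52 becomes −40 when the surface share of the signal falls by about a quarter. The internal pool's real ratio is a guess, since it also depends on its local environment, but I can't dismiss a difference of that order between my extreme quartiles. A smaller one could still explain much of the result.

My calibration cells are analyzed identically, which accounts for the average internal contribution. Pooling them, though, forces one curve onto every size and leaves any size-dependent error intact. Three transfections and statistical significance don't help, because the same bias would recur each time.

So I can't yet conclude that larger cells are more depolarized, as there is a real risk that sensor distribution is being read as voltage. I'll calibrate by footprint, clamping cells from the largest and smallest quarters over the same voltages, and make the claim only if the gap survives conversion with each group's own curve.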